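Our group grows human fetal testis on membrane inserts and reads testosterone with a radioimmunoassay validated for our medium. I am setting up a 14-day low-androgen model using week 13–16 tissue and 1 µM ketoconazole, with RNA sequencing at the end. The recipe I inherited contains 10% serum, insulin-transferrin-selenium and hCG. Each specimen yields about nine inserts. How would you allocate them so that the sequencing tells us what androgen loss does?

Give three inserts vehicle, three 1 µM ketoconazole and three 1 IU/mL hCG, all with 0.1% DMSO in a base medium free of hCG and LH. The last trio only tests responsiveness.

That recipe change matters more than the allocation. With hCG everywhere, stimulated Leydig cells may make up for an incomplete enzyme block, and you could sequence two groups that both had ample androgen. This would happen within the tissue, whichever support or assay you use. Tissue of this age produces enough testosterone unaided for inhibition to show.

Change the medium completely every two days and make one 14-day pool per insert. Inserts use more medium than hanging drops, so check that the diluted samples fall within your assay's range. Calculate percentage suppression as 100 × (1 − treated/the specimen's mean vehicle value), pairing your tests by specimen. Expect output to fall by less than half.

Sequence only after confirming that fall. Experience with hCG differs across laboratories, so if you want it back, first test whether ketoconazole still beats vehicle both with and without it.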